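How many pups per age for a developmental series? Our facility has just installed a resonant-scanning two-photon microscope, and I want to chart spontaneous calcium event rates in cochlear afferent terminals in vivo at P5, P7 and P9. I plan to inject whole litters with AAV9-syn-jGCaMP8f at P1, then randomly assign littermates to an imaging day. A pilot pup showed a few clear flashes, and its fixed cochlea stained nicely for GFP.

Best answer: Change the labelling before you calculate sample size. With that injection you could detect roughly tenfold fewer events than in a GCaMP6 transgenic, most likely because tiny, weakly expressing terminals emit too few photons. Faster scanning will not supply them, and antibody staining says little about live brightness. Your design also ties age to expression time, so accumulating indicator could masquerade as rising activity. More pups would fix neither problem.

Run the series in Snap25-GCaMP6s mice. Film each field for five minutes or longer, including both pillar and modiolar terminals. Express fluorescence as fractional change from baseline, count peaks that exceed two standard deviations of the trace and last over 200 ms at half height, then divide by minutes recorded. Use the variation between those animals to plan your numbers.

The expression explanation has not been tested separately from indicator and mouse line. If you still want a vector, compare it with the transgenic on your new microscope at every age before believing its curve.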